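Anyone short of DNA for a rapid Nanopore library would assume that more extract must help. I read that with Qiagen EZ1 extracts it reportedly makes things worse, because the elution buffer inhibits the reaction, possibly through its azide. What I take from this is that a weak sample brings along a lot of other material per nanogram of target.

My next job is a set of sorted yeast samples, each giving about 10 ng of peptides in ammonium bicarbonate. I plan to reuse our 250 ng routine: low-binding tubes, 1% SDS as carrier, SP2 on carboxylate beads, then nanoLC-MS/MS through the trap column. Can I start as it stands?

I would be supplying twenty-five times more additive per nanogram than usual. SDS is my elution buffer, and any that escapes the washes could depress the signal, making the sort look poor. Merely cutting it back, as the sequencers do, leaves me with the peptide losses that it was meant to prevent.

In plant digests, the SDS allowance shrinks with input, from 5% at 250 ng to about 0.1% at 10 ng, where 1% sacrifices some three quarters of identifications. Mixed-length polyethylene glycol can actually beat unprocessed digest. I only suspect that yeast will follow suit, so I'll hold the samples and pilot 10 ng portions of spare digest. I'll omit SDS, add 0, 0.01 or 0.1% PEG before SP2, run triplicates beside unprocessed digest, and adopt the lowest dose that gives the whole gain.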